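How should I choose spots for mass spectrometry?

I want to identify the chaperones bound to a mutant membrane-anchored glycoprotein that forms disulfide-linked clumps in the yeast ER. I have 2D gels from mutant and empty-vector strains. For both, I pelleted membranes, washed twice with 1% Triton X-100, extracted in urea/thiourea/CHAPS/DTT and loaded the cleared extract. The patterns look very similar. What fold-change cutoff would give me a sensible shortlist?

Before choosing a cutoff, find out whether the complexes reached your gels. Triton can enlarge membrane-bound aggregates until your extraction buffer no longer dissolves them, so your mutant and anything trapped with it may have been spun away.

Start again from cells, keeping lysis and any rinse free of detergent. Preclear at 800 × g for 5 minutes, then collect membranes at 16,000 × g for 45 minutes in the cold. Put them straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Repeat the long spin at 20°C and add ampholytes to 0.5% to the supernatant.

This behavior is known for very few proteins, so carry a Triton-washed portion alongside. Boil each final pellet in 4% SDS with DTT, blot matching proportions of pellet and supernatant, and compare the soluble share of the total signal.

Pick spots once a 2D blot confirms that the mutant focuses. Avoid 1 M salt washes too, as they can strip the large chaperones you want.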